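A T cell with little receptor on its surface can slip through a cell sorter in disguise. It carries the same Rorc lineage reporter used to find the much rarer innate lymphoid cells, and such impostors can outnumber the cells being sought.

In fetal mouse gonads undergoing sex reversal, ovarian granulosa cells are recognised by having the protein Foxl2 and lacking Sox9. An expanded population of supporting-like cells fits that description too. In each case, a convenient rule merges two populations under one name.

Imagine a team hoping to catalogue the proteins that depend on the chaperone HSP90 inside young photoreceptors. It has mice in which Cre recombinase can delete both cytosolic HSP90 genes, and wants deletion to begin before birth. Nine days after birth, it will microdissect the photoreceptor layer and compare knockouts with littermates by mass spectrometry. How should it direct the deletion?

Here too, a molecular rule will decide membership, and unnoticed members will shape the findings. The rule is the DNA controlling Cre. For the line built on a 12-kb Crx promoter, the counterparts of the disguised T cells and supporting-like cells lie in the brain and in the pigment epithelium that nourishes photoreceptors. Proteins might then decline because that support is failing, and be wrongly listed as HSP90's dependants. Cleaner sorting helps an immunologist, but cleaner dissection cannot remove a neighbour's earlier influence.

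Distortion of the protein list is a suspicion, but the anatomy is clear. With the 12-kb line, this deletion throws the retina into whorls, probably through the epithelium, and later stunts the animal. With the 219-kb BAC-Crx-Cre, layers and growth are preserved, although the light-catching outer segments still fail to develop.

The team should request the BAC line explicitly and confirm, using a tdTomato reporter, that it spares the epithelium. Before any spectrometry, stained sections should show HSP90 missing from an orderly photoreceptor layer.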